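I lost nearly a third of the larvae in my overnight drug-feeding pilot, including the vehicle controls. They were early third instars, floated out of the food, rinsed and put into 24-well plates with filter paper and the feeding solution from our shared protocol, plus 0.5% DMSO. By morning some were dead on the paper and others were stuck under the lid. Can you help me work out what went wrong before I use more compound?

Moisture, escape and the feeding solution are the likeliest problems, as 0.5% DMSO alone seldom kills that many overnight.

1. Dry paper desiccates larvae, while pooled liquid drowns them. Worse losses in edge wells suggest drying. Use saturated, drained paper and a humid box.
2. Climbers get trapped under the lid. Cover the wells with fine mesh, held down tightly.
3. The solution may drive them off, particularly if it is strong sucrose without protein. At around 20%, sucrose alone can also kill larvae overnight, probably by drawing water out of them even on wet paper. Check the recipe, and try 5% sucrose with 5% inactivated yeast.

Run one night without compound, comparing both solutions with and without DMSO, using six wells of five larvae each. Aim for over 90% survival. If deaths follow DMSO, drop to 0.1%. If all groups suffer, switch to 0.5 ml of soft food per well.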